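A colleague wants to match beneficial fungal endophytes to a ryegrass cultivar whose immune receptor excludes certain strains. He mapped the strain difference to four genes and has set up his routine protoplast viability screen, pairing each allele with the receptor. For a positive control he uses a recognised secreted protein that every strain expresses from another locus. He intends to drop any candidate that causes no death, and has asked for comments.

That rule could discard the right gene. A shared trigger is invisible to mapping, so the locus may encode a suppressor, which shows nothing until death is provoked. Keep the pairs, but add receptor plus control protein plus each allele to this same screen, with trigger dose and total DNA fixed. Look for viability restored only by the colonising strain's allele, with neither allele altering the baseline. Evidence from pathogens does not establish that beneficial fungi use such suppressors, so let the two sets of wells test both explanations.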